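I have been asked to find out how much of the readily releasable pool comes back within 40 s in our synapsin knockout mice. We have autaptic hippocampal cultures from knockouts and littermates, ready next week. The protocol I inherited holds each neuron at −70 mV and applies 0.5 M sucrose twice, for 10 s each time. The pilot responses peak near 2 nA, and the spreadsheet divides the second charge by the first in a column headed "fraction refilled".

That heading claims more than I can support. Sucrose can itself raise access resistance, perhaps twofold by the second application. More voltage is then lost across the pipette, so even a full pool gives a smaller current. The evidence for doubling is thin, so I need my own readings.

I will add a −5 mV step 100 ms before each application and divide 5 mV by the peak capacitive current. I will also compensate where stable and fix exclusion limits now.

How much could this matter? Full refilling gives a peak ratio near 1/(1 + I × ΔR/V). With a first peak I of 2 nA, an uncompensated rise ΔR of 9 MΩ and a driving force V of 70 mV, that is about 0.8, although charge usually suffers less. To test sensitivity, I will recalculate each point as I/(1 − I × R/V), using magnitudes and that pulse's uncompensated resistance, then subtract the steady state and integrate.

The column becomes "relative recovery at 40 s", with both resistances beside it. Before comparing genotypes, I will check that their resistance changes and response sizes are similar.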